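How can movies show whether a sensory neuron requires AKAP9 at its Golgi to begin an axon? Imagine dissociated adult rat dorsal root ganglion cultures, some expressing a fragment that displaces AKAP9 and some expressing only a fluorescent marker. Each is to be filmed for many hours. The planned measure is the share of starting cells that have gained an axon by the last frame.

To count as a success, a cell must stay alive and initiate. Call the surviving share S, and the share of survivors that initiate P. The measured share is S × P, which gives

treated/control = (S treated/S control) × (P treated/P control).

This ratio isolates initiation only when survival is equal. The fragment breaks that condition by reducing long-term viability, so it suits only short readouts in healthy cells. Three requirements follow.

First, P must be measured directly. Score living, initially axonless neurons blind, and enter deaths separately.

Second, enough healthy cells must remain to measure. CRISPR knockout, workable up to 64 hours after injury, is the first thing to try. Pair it with a non-targeting guide, verify depletion by AKAP9 and GM130 staining, and confirm with another guide.

Third, equal survival must be demonstrated. Whether the fragment or the absence of Golgi AKAP9 does the damage is an open question, so knockouts could simply die later. Follow marked cells from 24 hours to a day past the endpoint, and attribute a lower P to initiation only if the groups survive alike.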